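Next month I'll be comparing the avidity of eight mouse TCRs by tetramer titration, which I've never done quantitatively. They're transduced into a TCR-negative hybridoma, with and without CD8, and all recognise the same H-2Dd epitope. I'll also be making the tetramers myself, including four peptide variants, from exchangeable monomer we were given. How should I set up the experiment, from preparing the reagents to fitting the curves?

Exchange each peptide at about 50 µM, confirming loading by thermal melt, since poor loading mimics low avidity. If your H-2Dd came bound to the chaperone TAPBPR, which slows loading, use a tenfold peptide excess overnight at 4 °C. After tetramerising, wash on a 100 kDa filter and confirm by gel that TAPBPR is gone. Add one lot of streptavidin-PE in ten portions, ten minutes apart, to one streptavidin per four biotinylated monomers.

Sort lines for matched TCR and CD8αβ expression. Pretreat 50,000 cells per well with 50 nM dasatinib for 30 minutes at 37 °C to limit internalisation. Stain in 100 µL with ten threefold dilutions from 50 nM tetramer for two hours at 4 °C, wash cold and read promptly. Include untransduced cells and irrelevant tetramer, and measure TCR in separate wells because antibodies can compete.

Subtract background from median fluorescence and fit a one-site curve, comparing log EC50s across three days. Pilot one line first. If curves don't plateau, report lower limits for EC50 or compare tetramer dissociation rates.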